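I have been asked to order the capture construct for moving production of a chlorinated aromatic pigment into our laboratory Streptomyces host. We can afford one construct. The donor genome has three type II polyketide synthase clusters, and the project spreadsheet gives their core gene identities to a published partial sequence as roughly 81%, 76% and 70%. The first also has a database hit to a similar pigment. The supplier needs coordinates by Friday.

Before choosing coordinates, I need to know which cluster makes the pigment, and these scores mostly tell me about ancestry. The producer could trail on every core gene and have no hit to a similar compound.

The chlorine gives me something distinctive to search for. I will run tblastn across the genome with characterized halogenases that act on aromatic polyketides, plus enzymes for any other unusual features, looking for complete genes grouped together.

Suppose they sit in the second cluster, with its own ketosynthase, chain length factor and acyl carrier protein. Then I will treat that cluster as the source of the entire pigment. I would have no reason to imagine the first supplying a backbone for it. If the candidates share those tailoring genes, the choice stays open.

Labs have had mixed results with this reasoning, so I need to check it before spending the money. I will ask for time to compare expression in pigmented and unpigmented cultures, then knock out and complement the favored ketosynthase. Afterward, I will test the captured cluster with and without a SARP family activator, since it may be silent in our host.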